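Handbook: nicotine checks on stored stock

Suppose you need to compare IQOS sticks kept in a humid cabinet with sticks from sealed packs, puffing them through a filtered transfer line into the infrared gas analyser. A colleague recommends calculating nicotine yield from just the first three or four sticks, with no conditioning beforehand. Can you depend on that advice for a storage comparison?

In an uninterrupted run, nicotine starts out synchronised with the other gases and then arrives increasingly late. Build-up also cuts the amount of sample reaching the analyser, so whichever group goes second could appear altered by storage. Using the opening sticks is a serviceable procedure that retains the least delayed readings. Better timing, however, is no proof of a truer yield.

1. Run at least ten sealed-pack sticks from a clean line and unused filter. Identical stock separates sampling changes from storage effects.
2. Log nicotine's delay behind a volatile gas and its full integral. Peak height misses whatever arrives in the tail.
3. Clean, renew the filter and run another stick. This shows whether cleaning restores the response.
4. Retain all sticks if both measures are stable. Otherwise, try batches of three or four, cleaning and changing the filter before each, so that both groups meet the same conditions.
5. Collect both groups directly on pads as well. This tests the yields independently of the line.

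Adopt short batches for the storage comparison if you find drift and the pads support the batch yields.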